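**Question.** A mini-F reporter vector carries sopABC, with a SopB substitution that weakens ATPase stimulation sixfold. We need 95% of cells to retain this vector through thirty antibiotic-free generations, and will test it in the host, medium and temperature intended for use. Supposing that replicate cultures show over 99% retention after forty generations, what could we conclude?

**Model answer.** Success under accommodating conditions can mask a weak component. White blood cells, for instance, readily engulf beads with an inferior coating when these are delivered by pipette, possibly because contact is forced. Likewise, though by an unknown mechanism, weakened SopB can give near-normal stability when encoded beside its centromere.

Such masking misleads when stability is used to rank alleles or declare partition unimpaired. It may well occur here, but we are asking only whether this vector persists, under the very conditions tested. Retention measures that directly.

We could conclude that the vector meets the requirement, and use it as built for the thirty-generation experiment.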